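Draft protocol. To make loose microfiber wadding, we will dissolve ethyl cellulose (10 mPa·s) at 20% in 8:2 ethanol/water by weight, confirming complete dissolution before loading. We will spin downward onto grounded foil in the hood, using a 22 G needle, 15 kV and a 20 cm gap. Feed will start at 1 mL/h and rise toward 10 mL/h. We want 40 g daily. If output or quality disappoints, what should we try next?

Comments. Undissolved lumps are commonly blamed for poor spinning, but your check before loading deals with them. Notice instead that the draft explores just the low end of one control. If a fault arises because material lingers somewhere, a modest increase in speed may add instability without curing it, while a much larger increase may escape it altogether.

Here solution dries at the needle tip. Expect about 0.2 g/h of beaded fiber at your starting rate, and worse clogging at your final one. You might then turn to a sheath liquid or a new solvent, although neither is needed.

Try feeding much faster. At 100–150 mL/h, this formulation jets steadily from an ordinary needle, probably because the tip has no time to dry. It lands as porous, bead-free microfibers, more uniform than those from 1 mL/h, and the top rate should meet your daily target in under two hours.

1. Confirm that the pump sustains 150 mL/h, and keep the hood running, since ethanol release will be substantial.
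2. Extend the series to 30, 60, 100 and 150 mL/h, carrying on even if the jet is fitful at the first two.
3. Let the cone recede into the needle, which is normal at high flow.
4. Collect for ten minutes per rate, vacuum-dry and weigh, expecting about 4 g at the top.
5. Inspect by electron microscopy, and keep the fastest rate that reproducibly gives steady jetting and separate fibers without beads.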